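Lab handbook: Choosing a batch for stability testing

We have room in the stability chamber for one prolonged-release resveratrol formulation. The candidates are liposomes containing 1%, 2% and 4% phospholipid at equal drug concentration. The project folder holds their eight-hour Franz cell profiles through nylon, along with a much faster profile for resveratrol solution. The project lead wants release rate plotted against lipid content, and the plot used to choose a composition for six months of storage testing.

Check that the trend survives a change of membrane before choosing from it. Vesicles may associate with a membrane and mimic prolonged release. The fast solution profile cannot exclude this, because such interference would itself widen the gap.

1. Run all three formulations on nylon and another material, such as PTFE, with matched pore sizes and about six replicates. Always include the 4% batch, since interference may appear only at high lipid content. Add equally concentrated drug solution in the formulations' solvent as a control.

2. Presoak membranes in receptor medium so their pores fill. An hour in 50% ethanol can wet hydrophobic PTFE, whereas aqueous buffer may fail.

3. Sample for eight hours. Correct for withdrawals with Q = (CV + vS)/A, where C is current concentration, V receptor volume, v sample volume, S the sum of earlier concentrations and A area. Fit the linear portion against the square root of time. The slope gives the rate, and the squared horizontal intercept gives the lag.

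4. Cut up each used membrane, sonicate it in ethanol for 15 minutes and assay the extract, because rates alone can hide retention.

5. Calculate each donor's between-membrane rate ratio with a confidence interval. This is the central comparison, since membranes can agree on solution yet rank liposomes differently. A reversed ranking, or ratios shifting with composition beyond scatter, implicates at least one membrane.

6. Reject a membrane combining slower release, longer lag and greater retention. Prefer short lags and low retention throughout. No universal cutoffs are established.

7. Assay the receptor for lipid, because vesicle passage or disruption could inflate rates.

Draw the plot and choose the batch using the accepted membrane. Otherwise, six months could go to a formulation whose slow release depends on nylon. Any claim about skin delivery needs separate permeation measurements.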